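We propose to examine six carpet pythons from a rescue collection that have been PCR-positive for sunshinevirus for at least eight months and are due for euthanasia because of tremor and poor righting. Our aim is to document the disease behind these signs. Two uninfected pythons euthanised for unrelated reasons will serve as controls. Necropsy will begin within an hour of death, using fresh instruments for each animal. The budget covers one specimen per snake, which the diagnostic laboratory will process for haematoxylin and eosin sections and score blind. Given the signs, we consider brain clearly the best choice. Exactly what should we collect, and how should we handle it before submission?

Tremor and poor righting point to the cerebellum, brainstem or vestibular system. Sunshinevirus is associated with spongiosis and gliosis particularly in hindbrain white matter, so brain is a sensible choice, provided its caudal part is included. The virus can affect lung too, but lung lesions would not explain these signs.

Could eight months of infection have left nothing to see? Continued PCR positivity does not guarantee active inflammation, and lesions may be subtle by now. Still, these snakes remain neurologically affected, and the aim is to document tissue damage, which can outlast viral replication at that site. Inner ear disease could impair righting, but it explains tremor less well, so I see too little reason to submit a whole head and subject the brain to decalcification.

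The tissue will keep changing after death, and autolysis can produce vacuoles resembling the expected lesion. Starting within an hour makes that risk small, as long as fixative reaches the brain promptly, which a closed skull would hinder. Handling fresh brain can also create dark, shrunken neurons or tear off the brainstem. Fixing it in an opened braincase addresses both problems, and identically treated controls scored blind will help expose any remaining artefact.

I am fairly confident that you should go ahead with brain. Collect it whole, from olfactory bulbs through cerebellum and medulla, with the first few millimetres of spinal cord attached as one specimen. After chemical euthanasia and confirmation of death by a method that spares the brain, remove the head behind the first few vertebrae and open the skull roof and adjoining canal. Immerse it in at least ten volumes of 10 percent neutral buffered formalin at room temperature for about 48 hours, then lift out the brain. Submit it in formalin, requesting sections that include the cerebellum and brainstem at matching levels in all eight snakes.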